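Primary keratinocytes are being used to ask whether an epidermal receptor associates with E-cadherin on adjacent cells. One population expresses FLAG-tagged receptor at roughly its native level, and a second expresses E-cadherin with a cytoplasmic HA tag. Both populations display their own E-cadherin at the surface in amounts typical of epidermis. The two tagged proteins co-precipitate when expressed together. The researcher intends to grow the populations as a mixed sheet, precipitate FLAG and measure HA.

The design follows from tracing how HA can reach the beads.

1. Only the first population makes FLAG, and only the second makes HA. A complex that assembles across a contact between them can therefore carry both labels.

2. The resulting HA signal is roughly proportional to B × c × f. Here B is recovered receptor, c is the fraction of it facing HA-bearing cells, and f is the fraction of that receptor able to capture and retain a neighbour's cadherin.

3. If a receptor needs partner in its own membrane and its cell has none, f is near zero however well the experiment is performed. That circumstance calls for adding a distinguishable copy of the partner to the bait cells.

4. These bait cells already display E-cadherin at tissue levels, and the receptor is not in unnatural excess. Any such need is met as it would be in skin. The planned two-population mix can go ahead without another cadherin construct.

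5. HA signal can also arise from sticking to beads, antibody cross-reactivity or association in the lysate. These sources require, respectively, a mix lacking tagged receptor, a mix with empty-vector neighbours, and the two populations grown and lysed apart before pooling.

6. Because c depends on contact, seed all mixed cultures at the same ratio and density, keep construct expression comparable, and allow about 48 hours under conditions that support junctions. Then lyse, precipitate FLAG, and blot inputs and precipitates for both tags. An E-cadherin antibody would not reveal which cell supplied the protein.

7. Because B varies between tubes, calculate R = precipitated HA signal / precipitated FLAG signal.

If R exceeds the empty-vector and pooled-lysate values and the sample without tagged receptor is clean, the data support association between cells, though not necessarily direct binding. Otherwise, report that none was detected under these conditions.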